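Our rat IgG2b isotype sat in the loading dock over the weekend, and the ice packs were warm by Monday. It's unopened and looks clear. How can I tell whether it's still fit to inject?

It's very likely fine. Sterile, unopened IgG usually tolerates a weekend at room temperature, and the main concern is aggregation if the dock got really hot or the vial froze. Put it at 4 °C now, then check it as follows.

1. Send the supplier the lot number, time out and likely temperatures. They often have stability data and may replace it free.
2. Invert it gently and look against a dark background for haze or particles.
3. Take a sample aseptically, spin at about 10,000 g for five to ten minutes and read the supernatant at 280 nm. A 1 mg/mL solution reads about 1.4, and you want to be within roughly 10% of the label, with almost no absorbance at 340 nm.
4. If it may have gone above about 37 °C, run size exclusion chromatography, since soluble aggregates are invisible. Look for about 95% monomer or better, or a match to a properly stored vial.

With the seal intact, warmth won't have introduced microbes or endotoxin, so those tests are unnecessary. If it passes, use it. If it's cloudy, has lost protein, or got hot and you can't check it, replace it, because aggregates can activate Fc receptors and skew your control group. Photograph the packaging before discarding it in case you need to claim.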